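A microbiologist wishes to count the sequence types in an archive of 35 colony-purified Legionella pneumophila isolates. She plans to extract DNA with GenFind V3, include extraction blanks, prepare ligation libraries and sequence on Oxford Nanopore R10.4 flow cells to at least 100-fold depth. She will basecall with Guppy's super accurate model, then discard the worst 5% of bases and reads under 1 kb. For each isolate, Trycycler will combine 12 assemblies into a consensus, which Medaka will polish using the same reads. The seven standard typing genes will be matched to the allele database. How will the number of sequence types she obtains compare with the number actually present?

A wrong count with clean blanks would most plausibly trace to systematic basecalling error. All twelve assemblies and Medaka use the same reads, so an error at a methylated motif or long homopolymer could survive, and one wrong base can create a false allele. However, R10.4 super accurate data at 100-fold depth typically leave roughly a few to a few tens of errors in a 3.4 Mb genome. The seven typing fragments total about 2.5 kb, so ten errors per genome would predict roughly 0.25 affected isolates among 35. Even then, the count changes only if the error splits a shared type or merges two, and it would usually appear as a conspicuous novel allele.

The other blind spot is mompS, which occurs in two copies that can differ. Short reads often confuse them, but long reads span both, allowing the copy defined by the standard typing primers to be identified.

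Her count should therefore equal the number actually present, with correct assignments for all or nearly all isolates. Short-read polishing is unnecessary for this purpose. She need only use the proper mompS copy and inspect the reads behind any novel allele before accepting it.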